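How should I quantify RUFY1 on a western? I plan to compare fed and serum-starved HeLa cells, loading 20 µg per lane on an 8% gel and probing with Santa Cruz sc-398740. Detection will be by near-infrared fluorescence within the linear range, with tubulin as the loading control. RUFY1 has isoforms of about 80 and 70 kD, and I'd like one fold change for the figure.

**Best answer:** Saturation is the usual worry in densitometry, but you will be working in the linear range. I'd look instead at how you will name the bands, since all you have is their position. Different molecules can travel alike, and we tend to see the one we expected. A six-subunit protein can leave a sizing column where a four-subunit one should, and so appear to confirm a published structure.

Your expectation comes from the isoform list. If an unrelated, steady protein sits at either size, adding the bands will inflate abundance and mute the starvation response. With equally bright control bands, a doubling would read as 1.5-fold.

Your antibody has such a band. In HeLa, the 70 kD signal from sc-398740 survives RUFY1 knockdown and is non-specific. Box only the 80 kD band, keeping the lower one out of the background box too. Subtract background, divide by tubulin, and then divide by the mean of the fed samples on that blot. Label the figure "long-isoform RUFY1", since you won't have measured the total.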